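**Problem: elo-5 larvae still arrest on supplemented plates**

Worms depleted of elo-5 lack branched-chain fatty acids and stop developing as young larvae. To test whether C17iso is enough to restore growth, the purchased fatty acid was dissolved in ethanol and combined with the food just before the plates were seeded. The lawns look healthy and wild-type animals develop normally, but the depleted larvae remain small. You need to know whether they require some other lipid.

**Likely cause:** Read the label on the vial. If it contains the free acid, the failure may come from delivery. With this feeding method, free acids can give false negatives that methyl esters avoid. A sodium salt dissolves more readily but yields the same species in buffer, so it may not help.

**Remedy:** Change to high-purity C17iso methyl ester before trying other lipids.

1. Prepare a concentrated stock, such as 100 mM in ethanol.
2. Aim for 100 µM, a workable dose for this ester, counting the full volume of agar. A 4 mL plate takes 4 µL.
3. Add the stock to the bacteria and seed straight away.
4. Prepare matching plates with ethanol alone, and compare development. Even incomplete recovery is informative.

**If arrest persists:** Vary the dose and measure C17iso in thoroughly washed larvae. Continued arrest says little unless the lipid got in. The ester's advantage is not established for every lipid, so run both forms in parallel if you need to confirm what went wrong.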